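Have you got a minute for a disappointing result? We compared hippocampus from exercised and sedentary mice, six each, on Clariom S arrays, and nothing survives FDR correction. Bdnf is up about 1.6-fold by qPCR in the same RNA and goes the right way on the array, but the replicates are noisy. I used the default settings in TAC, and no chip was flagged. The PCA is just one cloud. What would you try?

My best bet is that you have small real effects buried in dissection noise. Exercise changes in whole hippocampus are mostly modest, and arrays compress them, so an empty FDR list with six per group isn't surprising. Your Bdnf result suggests the exercise worked.

First, plot Ttr, Folr1 and Kl for each mouse. If they swing together, you have variable choroid plexus carryover, and their average can go in as a covariate. Next, color the first few principal components by extraction batch, scan date, RIN, cage and sex, if mixed, and adjust for anything obvious that isn't confounded with exercise. Finally, check Fos, Arc, Per1 and Dbp against collection time and order, since handling and time of day both matter. If you have wheel records, see whether Bdnf tracks distance run.

TAC's defaults are reasonable, but R gives you more options. Run RMA with oligo, drop roughly the dimmest third of genes, and use limma with arrayWeights and eBayes(trend=TRUE, robust=TRUE). That downweights noisy samples that still pass QC. Keep to one or two covariates, and don't choose them by how many hits they give.

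Before fitting, make an MA plot of each array against the trimmed mean of all twelve, since RMA can leave intensity-dependent skew that inflates replicate variance. If the plots tilt or bend, fit a lowess curve per array through the same 5,000 or so genes whose ranks vary least across arrays, and subtract it from all that array's log2 values. If they're flat, skip this.

Gene set testing is the likeliest rescue. Run camera, or fgsea on all retained genes ranked by moderated t, using Hallmark, Reactome and an independent exercise signature. Look at the raw p-value histogram too. A peak near zero suggests real signal with too little power, a flat one means little is detectable, and a slope up toward one often means unmodeled variation.

If that yields little, take five to ten candidates into qPCR in a fresh cohort. For another array run, I'd use 10 to 12 mice per group, collect in alternating order within a two-hour window at a fixed interval after running, and have one person dissect out the dentate gyrus, where much of the response is. A quick Ttr qPCR will catch contaminated samples before you spend chips on them.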